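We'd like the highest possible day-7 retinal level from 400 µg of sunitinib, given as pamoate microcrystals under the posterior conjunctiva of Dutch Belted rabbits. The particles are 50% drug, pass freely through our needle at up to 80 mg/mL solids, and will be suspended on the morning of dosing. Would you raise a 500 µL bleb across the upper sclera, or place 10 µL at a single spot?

Clogging is what people usually fear with a thick suspension, but your 10 µL option works out at 80 mg/mL, which your needle accepts.

The real difference is the footprint of a reservoir that has to survive all week. When uptake and removal compete for slowly released material, a larger footprint feeds both, and there is no guarantee that uptake gains more.

For you, uptake is passage through the sclera, while removal is by the capillaries and lymphatics of the overlying conjunctiva. The broad bleb probably surrenders more of its drug to them, although this hasn't been tested and reflux could also be responsible. Choosing it for coverage would risk understating what your crystals can do, and might push you to a higher dose that you don't need.

Take the 10 µL. Geometry alone wouldn't tell you so, but with this formulation a compact injection can put several times more drug in the rabbit retina at a week than the same dose heavily diluted. Treat something like fourfold as a rough guide, since the evidence is slight and there is no rule for scaling between volumes.

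Your effort should go into delivering that small volume accurately, because losing 2 µL now means losing a fifth of the dose. Use a syringe with minimal dead space, resuspend immediately before drawing up, and assay several practice shots from the actual needle. Then inject at the posterior site and note any fluid that returns.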